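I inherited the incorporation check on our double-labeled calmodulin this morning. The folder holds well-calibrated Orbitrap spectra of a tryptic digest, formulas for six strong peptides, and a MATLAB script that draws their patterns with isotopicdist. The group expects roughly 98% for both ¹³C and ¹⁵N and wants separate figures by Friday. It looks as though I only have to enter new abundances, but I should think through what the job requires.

Separating the two enrichments requires 1 ppm matching. With only its abundances edited, isotopicdist may put these peptides more than 5 ppm out, and I would wrongly blame the Orbitrap. That figure is thinly documented, so I'll check for myself. A run at 100% should equal the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen, comfortably inside 1 ppm. I'll generate my candidate patterns in emass, which computes centroids directly, put it through that same check, and only then fit carbon and nitrogen together.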